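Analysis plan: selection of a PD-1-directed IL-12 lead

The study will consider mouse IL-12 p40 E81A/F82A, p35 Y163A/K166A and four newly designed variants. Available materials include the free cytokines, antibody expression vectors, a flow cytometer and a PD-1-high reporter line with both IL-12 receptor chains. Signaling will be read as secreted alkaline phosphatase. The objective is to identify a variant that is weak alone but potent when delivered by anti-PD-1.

The primary outcome will be each variant's potency gain from targeting. Its anti-PD-1 fusion and a matched irrelevant-antibody fusion will be titrated on the same plate, through concentrations that elicit signaling. Where both curves can be fitted, gain will be the untargeted EC50 divided by the targeted EC50. Superimposed responses will count as no gain on this line.

Attenuation and single-chain affinity will not determine selection. Y163A/K166A is weak and binds isolated IL-12Rβ2 poorly, yet it retains cell binding and is essentially unimproved by anti-PD-1 on PD-1-positive reporters. It will serve as the no-gain reference. E81A/F82A binds cells poorly and improves markedly, making it the default lead.

Before fusion, the four new variants will be compared with wild type for binding to intact reporters by flow cytometry, since attached anti-PD-1 would obscure their differences. Those with much lower binding and detectable signaling will be fused first. Because this criterion is unproven for new mutations, it will exclude none.

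E81A/F82A will proceed, joined by any new variant that clearly outperforms its own untargeted control.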